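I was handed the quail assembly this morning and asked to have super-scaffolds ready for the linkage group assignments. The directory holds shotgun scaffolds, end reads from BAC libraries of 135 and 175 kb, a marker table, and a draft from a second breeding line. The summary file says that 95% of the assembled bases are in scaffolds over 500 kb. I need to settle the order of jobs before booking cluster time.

My first question is whether these clones can leap over whole scaffolds. If I had pieces of about 30 kb, they would leap several at once, and I could get interwoven chains that count the same territory repeatedly. In that case I would have to join neighbors first, using the second line's draft for order and orientation.

The summary file settles it. Almost everything is in pieces about three times the larger insert or longer. A clone leaving one of those can reach the next large scaffold but cannot get past it. A few small scraps may fall inside gaps, but they hold too little sequence to distort the total much. Borrowing order would add work and might hide a real difference between the lines.

I will go directly to the BACs, running the 135 kb library before the 175 kb one and accepting joins backed by two or more uniquely mapped pairs. Then I will place the markers, look for order conflicts, and check the overall span against the expected genome size.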